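An immunologist would naturally assume that an antibody blocking human but not mouse BAK, a cell-death protein, is species-specific. Yet pre-incubation on ice can create that result. Binding to mouse BAK is slower, possibly because a loop must move, and warming reveals inhibition. Equal treatment can handicap one candidate.

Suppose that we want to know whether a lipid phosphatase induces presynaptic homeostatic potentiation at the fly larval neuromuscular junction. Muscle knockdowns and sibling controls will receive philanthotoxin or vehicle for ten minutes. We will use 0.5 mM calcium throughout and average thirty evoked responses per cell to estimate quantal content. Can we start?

Not yet, because a lone setting cannot distinguish a lost ability from one with stricter requirements.

- The two BAK proteins correspond to the two genotypes.
- Ice corresponds to low calcium.
- "Cannot bind" corresponds to the premature verdict "cannot induce".

The match is imperfect. Cold hinders the antibody before the assay, whereas low calcium can hide potentiation during recording, for unknown reasons. Even a muscle-only knockdown with ordinary baseline transmission can fail completely in low calcium and recover at physiological levels.

Repeat every group at 1.5 mM under two-electrode voltage clamp, holding magnesium steady. To separate the stages, incubate with toxin at 0.3 mM, change to 1.5 mM and record without delay, since fresh induction takes only seconds to minutes. Full compensation would argue against an induction defect.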